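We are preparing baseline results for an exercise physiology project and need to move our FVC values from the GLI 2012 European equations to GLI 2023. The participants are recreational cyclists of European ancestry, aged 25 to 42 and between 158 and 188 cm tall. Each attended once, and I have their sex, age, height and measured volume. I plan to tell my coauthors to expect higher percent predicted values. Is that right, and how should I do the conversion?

Recalculate each cyclist's score as 100 × measured FVC / GLI 2023 predicted FVC, using their own age, sex and height. The values should rise, as you expect.

That expectation becomes unsafe at the ends of the age range. There, Europeans dominate the weighted reference data, and the refitted curve apparently absorbs the changing mix. It nearly matches European predictions in young children and exceeds them after about 78 in women and 91 in men of average height. Your participants are 25 to 42, decades short of those crossovers, and in a range where the pooled prediction is below the European one. You need no crossover search or additional reference.

Verify a few rows with the official GLI calculator, then summarize the new scores and the paired differences by sex. Name the equation version in your methods, and use it for any later visits. Tell your coauthors that the increase comes from a smaller denominator, since the measured volumes are exactly what they were.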